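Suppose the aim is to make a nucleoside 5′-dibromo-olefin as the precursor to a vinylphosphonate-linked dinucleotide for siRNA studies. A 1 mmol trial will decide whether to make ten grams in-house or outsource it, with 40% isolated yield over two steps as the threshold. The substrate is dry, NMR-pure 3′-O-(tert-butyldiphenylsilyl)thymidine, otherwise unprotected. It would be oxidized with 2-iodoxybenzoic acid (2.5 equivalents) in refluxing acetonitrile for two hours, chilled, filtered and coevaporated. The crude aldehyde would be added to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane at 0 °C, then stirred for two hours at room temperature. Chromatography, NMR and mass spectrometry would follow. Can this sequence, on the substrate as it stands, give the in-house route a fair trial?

A 40% overall yield requires about 63% per step, so the trial is unfair only if an avoidable side reaction or handling loss is likely to consume much of the material.

In the oxidation, the 5′-hydroxyl is the only free alcohol, and neither thymine nor the silyl ether is readily attacked by IBX under these conditions. Overoxidation to the acid proceeds mainly through the aldehyde hydrate, which dry substrate and a short reaction in acetonitrile should limit. Chilling and filtration remove most of the poorly soluble oxidant and its by-products, while coevaporation removes residual solvent and helps return any hydrate to the aldehyde.

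The aldehyde could then epimerize at C4′ or eliminate the 3′-silyloxy group. Both routes are promoted by base or prolonged contact with silica, but no base is added and the aldehyde is used crude.

In the olefination, premixing gives up to two equivalents each of the dibromomethylene ylide and Ph₃PBr₂. The unprotected thymine N3–H is the obvious concern. However, this ylide is only weakly basic and adds rapidly to aldehydes, and even the loss of one equivalent to the imide would leave enough. The strong base that would demand protection belongs to the alkyne-forming step, which is not part of this sequence. Cyclization of the base onto the sugar needs a leaving group at C5′ or C3′, so it chiefly threatens any unoxidized alcohol. Traces of HBr could form, but TBDPS ethers and pyrimidine glycosidic bonds should tolerate this brief, mild exposure.

Finally, the lipophilic product should survive chromatography. Retained triphenylphosphine oxide could inflate its weight, but would be apparent in the planned NMR, while the mass spectrum would confirm two bromines.

The yield remains to be measured, but none of these routes is expected to bias the decision. The sequence is a fair trial and should be run as planned on the substrate as it stands.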